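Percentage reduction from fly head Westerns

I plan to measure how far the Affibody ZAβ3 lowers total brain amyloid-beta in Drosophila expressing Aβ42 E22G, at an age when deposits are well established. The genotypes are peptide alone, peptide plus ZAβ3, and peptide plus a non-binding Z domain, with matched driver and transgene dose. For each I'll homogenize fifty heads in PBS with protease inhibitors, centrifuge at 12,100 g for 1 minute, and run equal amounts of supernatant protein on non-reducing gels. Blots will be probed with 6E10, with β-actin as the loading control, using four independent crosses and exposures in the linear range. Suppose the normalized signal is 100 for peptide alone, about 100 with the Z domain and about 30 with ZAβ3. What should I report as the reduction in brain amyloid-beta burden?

Your blot responds to Aβ that stays in the PBS supernatant, enters the gel and binds 6E10. Aβ42 E22G aggregates very readily, and in flies with established deposits much of it, probably most, will be insoluble in PBS. Even your brief spin will remove large deposits and material trapped in tissue debris. Actin extracts regardless, so it cannot reveal this loss.

Imagine that ZAβ3 cleared nothing, but shifted some peptide into the pellet. You could still see 100, 100 and 30. Conversely, it could prevent nearly all deposition while leaving some bound peptide soluble, making the true reduction much greater than 70%. Your figure would hold only if the pellet were negligible or fell in the same proportion, and neither is safe to assume for a binder that alters aggregation. The Z domain controls for expressing an extra protein, but not for this redistribution.

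ZAβ3 might also hide peptide from the antibody. That is unlikely to matter much, since 6E10 recognizes the N-terminus, outside the bound hairpin, and SDS with heating should release the peptide. Do check the whole lane for shifted material.

I would report about 70% less PBS-extractable Aβ signal, and give no percentage for total burden from these blots. To get that number, homogenize whole heads in 5 M guanidine hydrochloride, dilute, and measure Aβ by an immunoassay against E22G standards, checking spike recovery with ZAβ3 present. Alternatively, dissolve the pellets in formic acid and add their content to the supernatant's, per head.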